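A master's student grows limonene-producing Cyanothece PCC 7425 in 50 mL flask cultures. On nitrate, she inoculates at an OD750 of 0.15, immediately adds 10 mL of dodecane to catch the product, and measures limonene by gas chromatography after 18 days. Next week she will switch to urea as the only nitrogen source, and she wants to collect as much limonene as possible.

Can she keep her routine?

She should change it. Dodecane barely affects this strain on nitrate, but it inhibits dilute cultures on urea.

What should she do instead?

She should grow the cells for about 72 hours before adding dodecane. So few cells probably release little limonene, whereas stunting them lowers later production.

How can she confirm the timing?

Evidence is limited, so whenever the medium changes, she should compare immediate, delayed and no overlay in triplicate, follow growth, and choose by total limonene recovered per litre of culture.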